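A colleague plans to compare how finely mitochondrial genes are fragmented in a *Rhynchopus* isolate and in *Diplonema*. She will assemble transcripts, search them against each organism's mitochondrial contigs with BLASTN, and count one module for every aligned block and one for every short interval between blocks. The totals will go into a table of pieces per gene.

These transcripts are spliced together from separate RNAs, and both genera cluster A-to-I and C-to-U edits, often near the joins. An unaligned interval may therefore be a module's edited end, which her rule would count twice. Apparent mini-modules that fit adjacent flanks are known from *Hemistasia* cox1, so her intervals need individual checks.

She should extend both bordering alignments into genomic sequence, permitting DNA-to-cDNA changes of A to G and C to T, plus Ts from appended uridines. She should merge only fits that clearly outperform many shuffled flanks, and tabulate the remainder as unassigned.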